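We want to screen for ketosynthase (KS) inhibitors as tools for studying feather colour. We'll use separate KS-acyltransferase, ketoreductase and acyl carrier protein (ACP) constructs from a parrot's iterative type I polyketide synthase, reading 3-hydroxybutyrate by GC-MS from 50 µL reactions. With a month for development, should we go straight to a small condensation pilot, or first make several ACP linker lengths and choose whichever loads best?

You are cutting a working unit out of a longer chain and assuming that it takes along everything it needs. Adjacent material often supplies contacts or positioning, so the trimmed piece can understate a real interaction. Immunologists meet this when they shorten a peptide: its binding core is intact, yet it stimulates T cells less, possibly because the lost flank steadied it on the presenting molecule.

Your ACP loses its connection to the KS. It can then be loaded normally yet give no detectable condensation, probably because it relied on that connection to meet the enzyme. Ranking linkers by loading could use up your month and leave you no signal to inhibit.

Run the pilot, and include *E. coli* holo-ACP, which naturally works as a separate protein. It can succeed where changing boundaries and conditions fails, though the evidence comes from one bird enzyme. Test each carrier at 100 µM holo protein with 5 µM of each enzyme, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH for three hours at room temperature. Verify carrier loading and KS priming, and confirm that cerulenin suppresses product. Should both carriers fail, question the KS fragment as well and try the intact synthase.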